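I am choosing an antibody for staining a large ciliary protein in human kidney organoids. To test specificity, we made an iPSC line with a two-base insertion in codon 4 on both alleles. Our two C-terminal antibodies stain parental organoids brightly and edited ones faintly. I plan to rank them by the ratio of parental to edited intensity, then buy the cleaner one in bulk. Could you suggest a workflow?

Your ranking needs a control that cannot make the protein. A frameshift at codon 4 may allow initiation farther along, preserving both C-terminal epitopes, so you could be scoring correct binding as dirt.

Delete the entire gene in an independent line, confirm that no transcript remains, and check for rearrangements. While it grows, measure the insertion line's mRNA by qRT-PCR, locate the next in-frame ATG, and see whether the faint staining overlaps a ciliary marker.

Then process parental, insertion and deletion organoids side by side with each antibody. Take overexposed pictures of the normally brightest tubules, plus unsaturated ones for measurement. Divide the insertion-minus-deletion mean intensity by the parental-minus-deletion mean intensity to estimate the protein remaining. Rank the antibodies against the deletion. The insertion line is an acceptable substitute only if the two match across replicates.

Anything up to about 10% would be unsurprising, although that guide derives from just one protein. Without the deletion, subtract only no-primary background and record the faint staining as possibly real.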